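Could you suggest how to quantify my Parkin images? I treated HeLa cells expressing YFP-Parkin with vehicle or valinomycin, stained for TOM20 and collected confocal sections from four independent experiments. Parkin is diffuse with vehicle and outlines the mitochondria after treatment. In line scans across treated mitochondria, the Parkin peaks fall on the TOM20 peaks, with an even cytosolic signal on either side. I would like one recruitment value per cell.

Make a mitochondrial mask from TOM20 alone and measure the mean Parkin intensity inside it. Subtract the background from a cell-free area, then divide by the background-subtracted mean of nearby cytosol, excluding the nucleus and other mitochondria. Leave a small gap around the mask so that blurred mitochondrial light stays out of the reference. A ratio near 1 indicates no enrichment, and higher values indicate recruitment.

This ratio can mislead when a protein arrives in puncta beside an organelle, as vesicle-borne proteins may. The mask then misses the recruited signal, which can inflate the cytosolic reference instead. Your line scans show that Parkin peaks where TOM20 does and that the neighboring cytosol is even. The mask therefore captures the recruited pool, and you have no need for a proximity measurement.

Use the same segmentation rule for both conditions, and exclude saturated images. Average the cell ratios within each experiment, then compare vehicle with valinomycin using the four pairs of means.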